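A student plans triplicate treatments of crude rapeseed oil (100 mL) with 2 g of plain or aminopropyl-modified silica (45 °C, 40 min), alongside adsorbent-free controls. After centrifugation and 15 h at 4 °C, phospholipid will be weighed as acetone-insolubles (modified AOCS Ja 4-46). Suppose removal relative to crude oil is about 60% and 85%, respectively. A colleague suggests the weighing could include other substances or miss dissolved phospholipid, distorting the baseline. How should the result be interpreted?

Cold acetone dissolves triglycerides and precipitates phospholipids, so the residue's weight is a practical estimate of phospholipid content. It can include some other material and miss a little dissolved phospholipid, but every sample comes from the same oil and undergoes the same assay. A proportional error cancels in the removal percentage, while an error in the shared baseline shifts both percentages without changing their order. Even a baseline 10% lower would give about 56% and 83%.

Aminopropyl silica is therefore the better adsorbent, leaving about 15% of the original phospholipid, measured as acetone-insolubles, against 40% for plain silica. The adsorbent-free controls show how much removal comes from handling alone.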